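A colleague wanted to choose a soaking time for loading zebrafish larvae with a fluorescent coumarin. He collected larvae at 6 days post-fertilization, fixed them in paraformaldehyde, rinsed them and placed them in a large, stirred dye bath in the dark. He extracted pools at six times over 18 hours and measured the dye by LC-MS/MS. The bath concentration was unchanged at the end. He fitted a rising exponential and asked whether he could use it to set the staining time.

The fit is a reasonable way to choose the time. A constant bath can mislead when larvae of this age are alive, because they have functioning livers and kidneys and their uptake and elimination can shift during exposure. Valproate, for instance, may reach only a few percent of the bath level and then lose about two thirds of that overnight. That pattern varies among laboratories and needs checking in any live experiment.

These larvae were fixed before they met the dye. They have no active metabolism or excretion, and no health to deteriorate. Loading depends on diffusion and partitioning into tissue, and the bath assay shows that the supply held steady.

He should therefore keep C(t) = Css × (1 − exp(−kt)), where Css is the final level and k is the fitted rate constant. After the usual look at the residuals, he can take 3/k as the time needed for about 95% loading. A longer soak should add little.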